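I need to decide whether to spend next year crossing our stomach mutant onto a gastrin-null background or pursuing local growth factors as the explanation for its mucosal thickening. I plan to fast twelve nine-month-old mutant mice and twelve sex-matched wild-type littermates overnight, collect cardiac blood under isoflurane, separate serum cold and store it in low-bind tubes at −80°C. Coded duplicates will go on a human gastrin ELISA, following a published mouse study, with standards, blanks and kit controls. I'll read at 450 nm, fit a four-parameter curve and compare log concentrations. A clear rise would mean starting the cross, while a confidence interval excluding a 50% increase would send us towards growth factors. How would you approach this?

The result most in need of protection is the negative one, because it would redirect a year's work. Sample handling is unlikely to produce it falsely, since cold separation, low-bind tubes and freezing should preserve gastrin, and both groups receive the same anaesthetic. Fasting removes meal-related variation and could miss a purely postprandial difference, but gastrin excess from impaired acid secretion, the likeliest route to thickening, should generally persist. Wide variation among mutants would broaden the interval and give an inconclusive result rather than a false exclusion.

Antibody recognition is less secure. Mouse and human gastrin share the amidated C-terminus that activates the receptor, but differ towards the N-terminus of gastrin-17. A competitive assay directed at the shared end may work well in mice, whereas a sandwich assay requiring the human N-terminus may barely detect the mouse peptide. The kit's epitopes are not stated, and its use in a published mouse study does not by itself establish cross-reactivity.

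The planned controls would not reveal this failure, because standards and kit controls contain human peptide. Mouse serum could still give a small, consistent background signal that the curve converts into plausible concentrations. Both genotypes would then look alike, with close duplicates and a narrow interval excluding a 50% rise, even if the mutants had several times more gastrin. Spiking serum with the human standard would miss the problem too.

The comparison should proceed with one precaution: validate the kit on mouse gastrin before thawing the study samples. Serum from a few fasted wild-type mice given omeprazole for several days should read clearly above untreated serum and dilute in parallel with the standards, and a kit that fails should be replaced by one that passes. The present kit may well work, but the risk of a convincing false negative is substantial enough that a flat result should favour growth factors only after this check.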